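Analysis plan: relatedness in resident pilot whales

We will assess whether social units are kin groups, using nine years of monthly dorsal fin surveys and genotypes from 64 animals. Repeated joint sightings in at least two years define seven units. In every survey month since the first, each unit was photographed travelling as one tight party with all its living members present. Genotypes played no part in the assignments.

Units built from accumulated sightings need revisiting when their members may have lived apart for some of the record, either before a gradual merger or as matrilines that often separate. Here, every unit has been documented whole each month from the outset. The pooled list therefore describes each individual year, and we will adopt it without annual subdivision analyses.

1. We will estimate relatedness for every genotyped pair, using allele frequencies from the whole sample.
2. We will score each pair as belonging to the same unit or to different units.
3. We will correlate these two matrices and assess significance with 10,000 permutations of individual labels. Permuting individuals respects the dependence among pairs that share an animal.
4. We will report average relatedness for both classes of pair, together with the correlation and its permutation probability.
5. We will give each unit's mean alongside its number of sampled members, since estimates for small units will be imprecise.

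Conclusions will apply to this population, as kin structure may differ elsewhere.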